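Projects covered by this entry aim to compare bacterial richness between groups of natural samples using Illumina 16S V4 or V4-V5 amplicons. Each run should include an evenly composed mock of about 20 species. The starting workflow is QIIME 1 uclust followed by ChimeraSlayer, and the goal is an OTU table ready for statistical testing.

1. Filter lightly. Remove OTUs containing one or two reads, then those beneath 0.005% of the project's reads. Do not keep raising the threshold to reach the expected count, because true members can be lost.

2. Account for every mock species. Some amplify poorly despite equal input, and Propionibacterium can be barely detectable in V4 data.

3. If the mock has several times too many OTUs, check the extras for chimeras and contamination, and change pipeline. This step matters most, since the pipeline creates the bulk of the surplus. Choose UPARSE, a denoiser, or mothur with sequences of three reads or fewer removed.

4. Test thresholds on each side of 0.005% using the mock and blinded replicates of a few real samples, because an even mock represents rare taxa poorly. Lower the threshold if it loses mock species or repeated sequences other than chimeras, contaminants and error variants.

5. Recheck group differences after rarefying, because richness depends on depth.

6. Adopt a stricter threshold only when it chiefly removes sporadic sequences and conclusions agree across thresholds. Otherwise, use the lightly filtered table.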